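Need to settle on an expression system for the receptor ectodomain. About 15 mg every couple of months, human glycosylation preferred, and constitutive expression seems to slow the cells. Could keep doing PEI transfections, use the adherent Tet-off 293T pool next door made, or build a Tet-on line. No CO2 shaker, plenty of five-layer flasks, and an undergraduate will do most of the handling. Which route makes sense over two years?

I'd build a Tet-on pool. Cells expand with expression off, and your undergraduate induces simply by adding doxycycline. Repeated PEI runs consume milligrams of plasmid.

1. Put the tagged, secreted ectodomain in an all-in-one piggyBac or lentiviral vector, select a 293 pool, and bank plenty of early vials. Allow six to eight weeks.
2. Test 0.1 to 1 µg/mL doxycycline and measure purified yield. At 5 mg/L, you need 3 litres, or about seven flasks harvested three times.
3. Induce near confluence in low-serum medium, collecting and replenishing doxycycline every three days.

Use PEI meanwhile, or permanently if the construct will keep changing. The neighbours' pool is worthwhile only if it already makes your exact ectodomain well. If so, and about 1 ng/mL doxycycline keeps it off, two dox-free medium changes a day apart may induce it without rinses, which can strip 293Ts. Check the yield in one flask first.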